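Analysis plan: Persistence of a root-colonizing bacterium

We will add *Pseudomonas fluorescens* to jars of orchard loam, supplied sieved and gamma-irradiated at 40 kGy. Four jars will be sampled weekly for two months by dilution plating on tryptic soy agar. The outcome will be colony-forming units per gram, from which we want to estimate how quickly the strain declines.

A curve fitted straight to total counts could overstate persistence, because soil can contain viable organisms even after heavy irradiation. We will therefore incubate rewetted, uninoculated jars alongside the others, plate them on the same agar at weeks zero, four and eight, and hold those plates for at least seven days. Should anything grow, we will repeat the run, controls included, with loam autoclaved in its jars shortly before inoculation. We will fit the decline to totals from a run whose controls remain blank, stating the detection limit.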